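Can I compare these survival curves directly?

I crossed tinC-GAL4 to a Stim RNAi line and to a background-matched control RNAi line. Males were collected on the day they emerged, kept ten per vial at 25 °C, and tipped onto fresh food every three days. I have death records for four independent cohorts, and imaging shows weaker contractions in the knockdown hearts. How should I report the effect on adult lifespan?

Most people would plot Kaplan–Meier curves and subtract the knockdown median from the control median, and that is right here.

That subtraction misleads when the driver also damages wings. Stim knockdown with 4xhand-GAL4 does, probably through the wing hearts, and can inflate the deficit roughly 2.5-fold. Those experiments need both wings removed from every fly at eclosion, controls included.

You used tinC-GAL4, which spares the wings, so leave your flies intact. Calculate the difference within each cohort and report the average with its uncertainty, alongside your imaging.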